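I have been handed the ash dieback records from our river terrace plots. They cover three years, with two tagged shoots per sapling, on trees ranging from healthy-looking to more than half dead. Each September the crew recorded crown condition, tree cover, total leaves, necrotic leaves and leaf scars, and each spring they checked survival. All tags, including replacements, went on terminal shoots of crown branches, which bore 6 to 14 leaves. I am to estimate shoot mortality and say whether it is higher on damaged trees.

My first question is whether these shoots can be pooled. That goes wrong when a crew, finding little alive in a crown, tags vigorous collar sprouts instead. Such shoots, typically with more than 20 leaves, can show little necrosis and survive well on very sick trees, making those trees look healthy. Here every tag is on a crown branch and the highest leaf count is 14. There is no vigorous class to separate, so I will analyse all the shoots together in the usual way.

First I will read the spring notes. Any shoot killed by girdling below its annual growth gets a missing survival score, because the infection may not have come through its own leaves.

Next I will check that any dead saplings were replaced with symptomatic ones, so that the sample has not drifted toward tolerant trees.

I will then calculate mortality as dead shoots divided by shoots with a valid spring score. The September counts give me the proportion of necrotic leaves, and the scars give me defoliation. I will plot these within plots and years to catch recording errors.

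After that I will fit two linked binomial models. The first relates the logit of necrosis probability to crown status and tree cover. The second relates the logit of mortality probability to those same variables, plus necrosis probability and defoliation. Both need random effects for tree and plot-by-year, since shoots sharing a tree or a season's local exposure are not independent.

For ordinary shoots like these, I expect similar leaf necrosis across crown classes, but roughly four times the odds of death on trees with dieback. I will report whatever odds ratio the records give, with its interval, alongside overall mortality. The pooled figure needs no adjustment for shoot type.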